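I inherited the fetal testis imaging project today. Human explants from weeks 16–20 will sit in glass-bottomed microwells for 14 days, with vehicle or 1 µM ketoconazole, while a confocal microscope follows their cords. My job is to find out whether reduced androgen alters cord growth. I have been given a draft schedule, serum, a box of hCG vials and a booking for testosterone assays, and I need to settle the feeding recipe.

My instinct is to give everything hCG, but that could cancel the testosterone drop, leaving me filming two androgen-replete groups. I'll omit it from the feed and put 1 IU/mL into separate wells as a stimulation check. Even explants this old should secrete enough unaided if I save every 48-hour change and pool all 14 days per explant. Other groups' results are inconsistent, so I'll confirm the drop in my microwells, using 100 × (1 − treated/vehicle mean from the same fetus), before I read anything into the images.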